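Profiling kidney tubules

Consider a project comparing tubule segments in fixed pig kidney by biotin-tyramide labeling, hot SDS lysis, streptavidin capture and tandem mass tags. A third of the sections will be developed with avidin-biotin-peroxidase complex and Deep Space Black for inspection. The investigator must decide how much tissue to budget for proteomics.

Sections stained this way can give profiles resembling unstained ones, so automatically subtracting them may waste replicates. Whether kidney behaves so needs checking. Divide one biotinylated batch into at least two aliquots receiving both staining reagents and two receiving neither. Lyse identically, measure protein yield and capture equal inputs. Compare released peptide amounts first, because normalization can hide losses, and then compare profiles. If recovery is consistently lower or profiles shift, stain only spares. If both agree within replicate scatter, stain evenly across groups and include those sections in the budget.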